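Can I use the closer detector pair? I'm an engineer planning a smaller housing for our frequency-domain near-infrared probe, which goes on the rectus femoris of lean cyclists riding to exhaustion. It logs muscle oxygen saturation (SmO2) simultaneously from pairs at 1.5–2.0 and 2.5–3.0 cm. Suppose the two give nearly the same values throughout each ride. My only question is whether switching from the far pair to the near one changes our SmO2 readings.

Best answer: With traces like those, the switch makes little difference, and your comparison is the right way to show it. For each rider, subtract the far pair's SmO2 from the near pair's at matching times. Do the same for the fall from light pedalling to exhaustion, then summarize the mean and spread of those differences. Similar values and similar falls are what you should expect from this muscle in lean athletes.

Such agreement gets people into trouble when they take it to mean that overlying fat hardly affects the signal. Riders with thicker fat show smaller measured falls even though the pairs agree, and two readings can match while carrying the same bias. Anyone attributing a difference between riders to their muscles therefore needs the fat thickness under the probe.

You, however, are asking whether one pair gives the number the other would have given on the same leg. That involves no claim about how much of the signal comes from muscle. Document the paired differences and use the 1.5–2.0 cm pair for SmO2.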